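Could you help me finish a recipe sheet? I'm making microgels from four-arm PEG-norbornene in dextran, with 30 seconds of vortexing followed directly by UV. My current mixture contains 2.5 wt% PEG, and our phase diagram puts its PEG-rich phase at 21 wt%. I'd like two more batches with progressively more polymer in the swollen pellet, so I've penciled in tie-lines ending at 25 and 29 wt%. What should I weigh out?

Weigh out 2.5, 3.8 and 5.2 wt% total PEG, with enough dextran to keep two phases and a dextran-rich majority. Your penciled endpoints apply at equilibrium. Vortexing seems to partially merge the phase compositions, so immediate curing gives pellets that follow total PEG, roughly linearly but less than proportionally. Keep your timing fixed, because long waits increase polymer content. Measure identically packed, washed pellets by thermogravimetry, fit content = a + b × total PEG, and interpolate. Evidence is limited, so confirm that equal total PEG on two tie-lines gives similar pellets.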